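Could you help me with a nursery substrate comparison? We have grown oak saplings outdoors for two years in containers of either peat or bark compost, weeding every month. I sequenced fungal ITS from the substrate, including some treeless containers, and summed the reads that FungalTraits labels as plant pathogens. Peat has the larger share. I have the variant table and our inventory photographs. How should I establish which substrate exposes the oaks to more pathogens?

Start by finding out whose pathogens you have counted. The label only says that a genus attacks some plant. Containers often grow mosses and liverworts that survive weeding, and one parasite of those could produce your whole difference.

1. For each variant, subtract its mean relative abundance in bark from that in peat. Divide by the same difference for the entire guild to get its contribution.
2. Verify the identities of the largest contributors and read their host records. Sort them into oak pathogens, generalists and specialists on other plants.
3. Repeat the comparison without the top variant, then without all specialists on other plants. Report these effect sizes beside the original.
4. Score moss, liverwort and weed cover from your photographs, and see whether the top variant follows it.

Absence from treeless containers would not prove an oak host, since saplings also provide shade and alter moisture. If the difference rests on a moss parasite, it cannot rank the substrates for oak health. If known oak pathogens carry it, even a single one, take it seriously.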